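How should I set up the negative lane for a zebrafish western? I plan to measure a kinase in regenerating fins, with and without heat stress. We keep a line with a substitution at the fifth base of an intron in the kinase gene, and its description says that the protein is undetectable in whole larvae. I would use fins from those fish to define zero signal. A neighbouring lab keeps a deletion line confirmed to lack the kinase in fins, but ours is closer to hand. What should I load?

A blank lane shows only that one assay detected nothing in one sample, so the larval result doesn't establish zero for your fins. Your substitution lies in a splice donor and leaves the coding exons intact. In mice, a donor mutant reported to lack its protein in macrophages can still show it in embryonic fibroblasts, with or without stimulation, probably because some transcripts still yield protein. For your fish, that is a risk to check. Many splice mutants are effectively null, although changes at the first two donor bases usually disrupt splicing more severely than changes further in.

Run one blot before you commit to the line.

1. Choose an antibody against the total kinase, with an epitope outside any exons that might be skipped. Otherwise you could miss a shortened product.
2. Ask your neighbours for deletion fins, and collect wild-type and splice-mutant fins at the same stage of regeneration.
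3. Prepare untreated and heat-stressed lysates from each genotype.
4. Load equal amounts of protein, and add a wild-type dilution series, such as a half, a quarter, an eighth and a sixteenth of the full load. The faintest visible dilution tells you roughly how much protein a blank could hide.
5. Confirm even transfer, then inspect the whole lane, including the region below the normal band.

The deletion lanes matter because, with only your mutant and wild type, you couldn't tell residual kinase from an unrelated protein that binds the antibody. A band shared by all three genotypes suggests such cross-reactivity, and calls for another antibody.

If the band appears only in wild type, use your own line and report the detection limit. If your mutant has a band that the deletion lacks, treat your allele as leaky, without assuming that its product is full-length or active, and define zero with the deletion fins.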